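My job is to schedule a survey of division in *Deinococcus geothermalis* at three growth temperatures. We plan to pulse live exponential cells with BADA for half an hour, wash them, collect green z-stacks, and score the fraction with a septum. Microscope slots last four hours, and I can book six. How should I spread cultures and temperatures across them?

Any schedule assumes that the scoring works, and this scoring calls a structure absent whenever it's unlabeled. But a structure can be built without taking up the probe meant to reveal it. That error recurs in every sample, so replication would only make me more confident of the wrong number.

Here the structure is the septum, and I have a specific reason for doubt. In the related *D. radiodurans*, a half-hour BADA pulse labels the outer wall while the septa, although growing, stay essentially dark. Nobody knows why, and the evidence is narrow, so I can't say that *D. geothermalis* does the same. If it does, I'll undercount septa, take sisters for single cells, and perhaps miss a real temperature effect.

The first slot therefore goes to a check at all three temperatures. I'll try 30 µM BADA for 15 minutes, add 15 µM Nile Red for 15 more, wash, and view each channel separately. The membrane stain should reveal septa whether or not BADA enters them. If every red septum is also green, the original scoring stands. If some are red only, Nile Red goes into every sample and I'll count septa in that channel. Only then will I commit the other five slots, each with one independent culture per temperature.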